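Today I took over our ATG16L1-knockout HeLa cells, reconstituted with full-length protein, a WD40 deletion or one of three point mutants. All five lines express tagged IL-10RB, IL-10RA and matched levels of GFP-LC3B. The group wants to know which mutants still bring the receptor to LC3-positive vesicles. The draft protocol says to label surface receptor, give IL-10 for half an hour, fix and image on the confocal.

What will a fixed image actually catch? Overlap is roughly arrival rate multiplied by residence time, and this encounter is probably brief. As drafted, even full-length cells would look nearly negative. I need bafilomycin A1 first, to slow onward traffic and degradation.

I hesitated because it blocks V-ATPase-driven lipidation, another WD40-dependent process. However, needing the same domain does not imply the same drug sensitivity, and IL-10RB overlap increases with pretreatment.

I will give 100 nM for two hours in complete medium, label on ice with drug present, then add warm medium containing drug and 50 ng/ml IL-10 for 30 minutes. These timings are provisional, so I will find the shortest exposure that separates my two controls.

For each cell, I will divide LC3-positive receptor vesicles by all receptor vesicles, reporting the total too, since WD40 loss lowers it. Drug-only wells and a shifted channel will help assess background. Each mutant gets the score (mutant − deletion)/(full-length − deletion), and I will rank nothing unless the controls separate.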